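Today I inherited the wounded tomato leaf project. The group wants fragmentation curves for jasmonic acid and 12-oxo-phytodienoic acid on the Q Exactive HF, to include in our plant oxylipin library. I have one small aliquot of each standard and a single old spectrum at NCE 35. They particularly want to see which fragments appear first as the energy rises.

My instinct is to creep upward from NCE 10, but would that change anything? Animal lipid mediators often give almost identical spectra up to about 18 on this model. Mine are similar small acids, so I could empty both vials recording one spectrum repeatedly.

I can't assume that number holds for plant compounds, especially the lighter jasmonic acid. I'll begin with repeated scans at 10, 18 and 20, comparing each ion's fraction of the scan total. A real difference between 10 and 18 means I need lower points. No difference anywhere means the edge is higher. If change first shows at 20, I'll continue with 22, 24, 27, 32 and 40.

In that case, 10 stays as my only record from inside the plateau and is left out of the fits. I'll give each ion its own shifted, scaled log-normal curve, with seven energies supporting four parameters, and check the residuals at both ends.

The library curves will start at the edge. If two fragments are already present there, I must say that their order of appearance is unknown.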